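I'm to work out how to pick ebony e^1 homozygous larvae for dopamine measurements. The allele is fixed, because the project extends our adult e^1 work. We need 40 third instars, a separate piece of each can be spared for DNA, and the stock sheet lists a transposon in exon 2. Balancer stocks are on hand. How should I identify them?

Using up the sample on genotyping isn't an issue, since there is tissue to spare. But any primers I designed today would rest on paperwork alone. A stock can have the advertised appearance without the advertised lesion, and then its mutant chromosomes test as normal. I'd discard the very larvae I want.

The e^1 exon 2 site can behave this way, giving a wild-type-sized product for no known reason. Other labs' results are mixed, so I'll amplify across it in our dark homozygous adults first. A normal band there rules out the assay, with or without a transposon primer.

Given a free choice I'd use e^11 and its roughly 500 bp deletion, but changing alleles could change the biology. My fallback is therefore to keep e^1 over TM6B marked with Tubby, and collect non-Tubby larvae from that stock. Many balancers, this one included, carry ebony mutations, so Tubby siblings can't be my normal controls. I'll rear background-matched controls separately.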